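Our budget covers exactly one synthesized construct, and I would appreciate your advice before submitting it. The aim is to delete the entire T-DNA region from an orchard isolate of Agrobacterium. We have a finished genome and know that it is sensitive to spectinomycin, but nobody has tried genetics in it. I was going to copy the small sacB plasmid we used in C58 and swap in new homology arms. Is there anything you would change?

Make it replicate. A suicide plasmid that works in C58 may give no crossovers elsewhere, however hard you screen or counterselect.

Order a borderless pVS1 backbone bearing sacB and eforRed, with your arms surrounding an FRT-flanked cassette of spectinomycin resistance and sfGFP. After selecting transformants, let them shed the plasmid overnight in drug-free broth. Spread them on M9 with spectinomycin and 10% sucrose, and choose green colonies showing no red. These should retain only the cassette, which Flp can later remove. The design is not widely tested, so confirm replacement using primers outside both arms.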